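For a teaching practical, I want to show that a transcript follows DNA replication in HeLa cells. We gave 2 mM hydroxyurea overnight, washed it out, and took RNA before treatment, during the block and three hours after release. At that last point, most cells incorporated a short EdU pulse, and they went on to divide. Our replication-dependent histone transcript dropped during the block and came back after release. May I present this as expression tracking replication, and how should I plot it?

Dismissing this rebound as mere relief from drug stress would throw away a sound result. That worry arises when proliferation fails to restart, as in juvenile liver fluke after a week at 25 mM, where body growth can disguise the failure. Your cells incorporated EdU and divided, so their arrest was reversible and the usual reading holds.

Normalise the transcript to a stable reference, divide by the pretreatment value, and plot the three time points with replicate variation. Show the EdU result alongside, and present the fall and return as tracking replication.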